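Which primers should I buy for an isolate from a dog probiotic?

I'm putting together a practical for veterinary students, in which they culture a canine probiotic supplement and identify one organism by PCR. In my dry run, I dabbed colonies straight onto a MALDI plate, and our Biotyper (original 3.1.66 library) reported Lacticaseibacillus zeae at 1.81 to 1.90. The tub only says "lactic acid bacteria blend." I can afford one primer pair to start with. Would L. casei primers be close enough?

Buy L. rhamnosus primers first. When a directly spotted probiotic colony gets an L. zeae score between 1.7 and 2.0 from that library, L. rhamnosus is the best bet.

L. casei looks sensible because it is the nearest relative and the library holds only one spectrum for it, against thirteen for L. rhamnosus. Unfortunately, a well-represented species can still match a neighbor better than its own entries. With specific L. casei primers, your class could end up staring at empty lanes.

Pick a pair documented not to amplify L. zeae or L. casei. Borrow DNA from both, plus L. paracasei, for negative controls, and use authentic L. rhamnosus as the positive. If your isolate gives a band, confirm it separately before naming it in the handout. Sequencing 16S can provide that support, although it is poor at telling L. casei from L. zeae. If there is no band, check that the DNA amplifies at all, then try L. casei and L. paracasei assays.

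This advice has a small evidence base, and pet products may use different strains, so do the confirmation before term starts.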